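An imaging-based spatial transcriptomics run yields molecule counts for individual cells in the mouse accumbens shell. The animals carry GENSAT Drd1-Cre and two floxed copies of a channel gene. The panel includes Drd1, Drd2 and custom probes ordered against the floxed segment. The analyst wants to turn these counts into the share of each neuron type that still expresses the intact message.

Consider one neuron type. Let C be its probability of scoring positive normally, and N its probability without any intact message. Stray spots and probes reaching retained exons keep N above zero. With permissive in situ scoring, it can be about a fifth.

If a share r retains normal expression and the rest resemble null cells, the observed positive fraction is K = rC + (1 − r)N. Rearranging gives r = (K − N) / (C − N).

It is tempting to take C from the mutant's D2 neurons, but that assumes their r equals one. Deletion persists after Cre disappears, so adult identity offers no such guarantee. This driver can in fact deplete the message in most shell D2 neurons.

Consequently, C must come from Cre-negative animals and N from germline nulls, processed alongside the mutants. Set thresholds on those references, score blind, and solve separately for D1 and D2. Selectivity predicts approximately zero and one, respectively.

Evidence for D2 depletion is limited to one gene, and r cannot distinguish recombination from downregulation. Measure it for each allele.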